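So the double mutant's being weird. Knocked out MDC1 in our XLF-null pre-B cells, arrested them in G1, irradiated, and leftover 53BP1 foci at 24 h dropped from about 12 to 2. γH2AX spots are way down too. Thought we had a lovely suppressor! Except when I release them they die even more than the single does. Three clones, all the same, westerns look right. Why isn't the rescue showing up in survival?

Most likely you've lost the foci while the breaks remain. MDC1 amplifies γH2AX and recruits 53BP1 through RNF8 and RNF168, so both readouts fall without any repair. XLF-null cells also depend on this pathway for end joining, so the double probably repairs worse, which fits the survival.

1. Measure breaks directly. Run neutral comets or pulsed-field gels on G1-arrested wild type, both singles and the double, unirradiated and at 0, 4 and 24 h. Include ligase IV-null or DNA-PK inhibitor-treated cells as a repair-defective control. I expect at least as much residual damage in the double as in the XLF single.
2. Stain at 30 to 60 minutes. Weak foci this early in both MDC1-null genotypes would show that they never form properly. This is your quickest check.
3. Check viability and cell counts at 24 h. Losing the most damaged cells could lower focus counts too, and apoptotic DNA confounds break assays.

If the comets are ambiguous and these are Abl lines, induce RAG with imatinib and assay V(D)J reporter joining, with a Southern blot for unjoined ends.

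Compare survival across all four genotypes, each normalized to its unirradiated, released control. If the defect exceeds the combined effect of the singles and MDC1 re-expression reverses it, you have a synthetic interaction worth following.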